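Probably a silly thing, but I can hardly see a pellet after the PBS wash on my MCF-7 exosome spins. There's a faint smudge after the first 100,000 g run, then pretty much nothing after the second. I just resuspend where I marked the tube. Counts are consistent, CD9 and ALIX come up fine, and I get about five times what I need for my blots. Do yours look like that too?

That's normal, and nothing you describe suggests a problem. Small EV pellets from MCF-7 conditioned medium are often invisible after the wash. There is very little material to begin with, and the first smudge includes protein and other medium components that the PBS removes. You lose some vesicles too, but with consistent counts, good CD9 and ALIX signals and five times what you need, I wouldn't change the protocol or scale up just to see a pellet.

Resuspending at the mark is exactly the right approach. A few habits make working blind easier, if you aren't doing them already:

- In a fixed-angle rotor, load the tube with the mark facing outwards, since the pellet forms low on that wall. In a swinging bucket, it will be at the centre of the bottom.
- Remove the supernatant promptly after the run, keeping the pipette away from the mark, because washed pellets loosen as they sit.
- Use the same resuspension volume each time, typically 50 to 100 µL, and rinse gently over a patch slightly wider than the mark without making foam.
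- Store the surplus at −80 °C in single-use aliquots in low-binding tubes, which limits losses to the plastic and to repeated thawing.

I'd only look into it if the counts and marker signals dropped together. Until then, carry on with your blots.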